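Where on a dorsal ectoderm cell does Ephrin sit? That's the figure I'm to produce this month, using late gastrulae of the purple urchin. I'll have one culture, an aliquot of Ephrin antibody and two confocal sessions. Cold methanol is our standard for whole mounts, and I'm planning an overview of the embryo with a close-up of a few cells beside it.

Methanol would do for the overview, but the close-up needs PEM, the cytoskeleton-stabilizing buffer of PIPES, EGTA and magnesium used with formaldehyde. In embryos fixed that way, the bulk of dorsal Ephrin staining is on cytonemes running from the cell bases into the blastocoel. Living embryos have these threads too, so PEM isn't manufacturing them.

Methanol and everyday buffered formaldehyde leave them out of the picture, going by limited qualitative evidence. I'd see the proper tissue glowing and happily caption it as Ephrin confined to cell bodies.

I'll copy a modified PEM recipe from an established urchin protocol and fix for 20 minutes. After PBS washes and blocking, I'll stain for Ephrin, with phalloidin to check for actin in the threads. The close-up must show the ectoderm side-on, with DIC marking its base and room for threads 15 µm long. Ventral ectoderm, with threads but no Ephrin, gives me a negative in the same embryo.

This culture goes into PEM, and both panels will come from it.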